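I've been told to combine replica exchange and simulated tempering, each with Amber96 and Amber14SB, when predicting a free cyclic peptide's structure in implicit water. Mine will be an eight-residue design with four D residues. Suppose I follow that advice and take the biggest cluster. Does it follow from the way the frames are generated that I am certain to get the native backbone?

No, but expect a near-native answer for most such peptides, typically about 1 Å in backbone RMSD.

Let p(k,b) be the fraction of frames that protocol k places in basin b. It depends on the energy model and on which barriers get crossed. Repeats share those influences, so averaging them reduces noise while preserving their common error. For these rings, repeats do agree better than different protocols, sometimes on a non-native basin.

Equal pooling gives P(b) = [p(1,b) + p(2,b) + p(3,b) + p(4,b)]/4. A basin exclusive to one protocol keeps a quarter of its weight, whereas one equally favored by all keeps its full weight. Wrong basins tend to differ, so they shrink, though a recurring one can still win.

To obtain the four terms, run OBC replica exchange with each force field (eight replicas, 300–455.5 K, 1 μs each, exchanging every 1 ps). Then run simulated tempering with Amber96/OBC and Amber14SB/GBN2 (eight temperatures, 300–500 K, 10 μs, exchanging every 6 ps). Omit the first 10% and pool equal samples at 300 K. After alignment, apply HDBSCAN to backbone principal components spanning 80% of the variance, and adopt the biggest cluster's centroid as your octapeptide's structure.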